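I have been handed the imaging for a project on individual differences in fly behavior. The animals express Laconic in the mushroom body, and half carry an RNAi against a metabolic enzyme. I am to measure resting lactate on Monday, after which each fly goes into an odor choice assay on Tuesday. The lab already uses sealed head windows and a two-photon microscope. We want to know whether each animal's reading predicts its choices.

My first thought is whether these need live imaging at all. When a resting genotype comparison has too many brains for one time window, I can dissect in PBS, fix for 30 to 45 minutes in ice-cold 4% paraformaldehyde and read the ratios later. But these same flies must behave on Tuesday. Dissecting siblings would lose the pairing, and dissecting after the assay would measure a different moment. I will use the usual head windows.

I will alternate genotypes within a narrow circadian window, running small cohorts over several weeks if necessary. Each fly will get the same recovery period after surgery and the same settling time under the objective. I will excite the donor at low power, collect both emission channels, correct the background and average YFP/CFP over a quiet period for each lobe. A higher ratio means less lactate.

Then I will house the flies individually to preserve their identities and relate each ratio to its choice score, accounting for genotype and cohort. Unoperated siblings will show whether the procedure disturbs behavior.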